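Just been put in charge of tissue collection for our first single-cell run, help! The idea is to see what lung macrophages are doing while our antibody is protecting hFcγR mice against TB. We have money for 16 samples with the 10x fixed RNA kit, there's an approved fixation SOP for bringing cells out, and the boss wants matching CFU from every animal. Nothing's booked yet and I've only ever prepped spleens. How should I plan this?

I'd run antibody versus isotype control at two timepoints, four mice each, perhaps days 21 and 28, dosing the day before infection and around day 10. At day 14, hFcγR mice can carry fewer lung bacteria than B6, which may hide protection, so check your colony's CFU time course. If protection is modest, choose day 21 alone with eight per group. Book containment space and the sequencing core now, and confirm your SOP suits 10x chemistry. Mouse probes won't cover human FcγR transcripts, so ask about custom ones.

Weigh each lung, taking the left for CFU and the right lobes for cells. Unlike spleen, lung needs digestion: mince, then use about 1 mg/mL collagenase D with 50 µg/mL DNase I for 30 minutes at 37°C. Strain, lyse red cells and fix per SOP, aiming for a million cells at over 80% viability.

Rehearse on uninfected mice, adding CD45 enrichment if macrophages are scarce. Store fixed samples following 10x's instructions and run them together, individually barcoded.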